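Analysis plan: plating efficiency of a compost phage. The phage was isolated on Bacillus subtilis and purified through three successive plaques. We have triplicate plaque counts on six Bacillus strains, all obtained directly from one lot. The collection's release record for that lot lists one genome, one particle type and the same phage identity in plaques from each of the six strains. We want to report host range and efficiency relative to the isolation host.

Plaque counts arise when infectious particles multiply in a lawn and leave visible clearings. Any phage able to grow on that lawn contributes, so a stock containing two phages displays their combined host range. This can happen even after three purification rounds. When passage history is the only evidence of purity, a stock needs de novo genome assembly, electron microscopy and identification of plaques on each host before its range is assigned to one phage.

Here, the release record already supplies that evidence for the lot and strains we used. We will therefore proceed with the standard analysis and add no purity workup.

For each replicate, we will calculate titer as the plaque count divided by the product of the plated volume in milliliters and the dilution, expressed as a fraction. Efficiency of plating will be the titer on the test strain divided by the titer on the isolation host. We will report the mean and spread for each strain, and list those yielding individual plaques as hosts of this phage.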